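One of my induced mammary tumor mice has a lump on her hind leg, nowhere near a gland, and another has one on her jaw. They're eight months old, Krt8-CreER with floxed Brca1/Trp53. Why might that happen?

My best bet is osteosarcoma, given the sites and the genotype. Krt8 shouldn't target bone, but stray recombination could, and an unnoticed germline deletion of one Trp53 allele would predispose them. Other possibilities are:

- They could be mammary after all, since glands extend to the neck and thigh. Bone metastasis is less likely.
- The jaw lump could be salivary, since Krt8 is expressed there, or an abscess.

Palpate and X-ray both, as a hard, fixed, mineralized mass suggests osteosarcoma. Have the vet check eating and walking today, since these sites reach endpoint early.

At necropsy, inspect glands and lungs, and freeze some tumor before decalcifying. Osteoid on H&E indicates osteosarcoma, while keratin staining favors carcinoma. Run deleted-allele PCR on tumor and pre-tamoxifen ear clips, and screen the breeders if the clips are positive. If it's a sarcoma and the clips are negative, search the matching lineage in induced reporter mice (bone cells, or CD31-positive endothelium for a vascular tumor), since even rare recombined cells can seed tumors.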